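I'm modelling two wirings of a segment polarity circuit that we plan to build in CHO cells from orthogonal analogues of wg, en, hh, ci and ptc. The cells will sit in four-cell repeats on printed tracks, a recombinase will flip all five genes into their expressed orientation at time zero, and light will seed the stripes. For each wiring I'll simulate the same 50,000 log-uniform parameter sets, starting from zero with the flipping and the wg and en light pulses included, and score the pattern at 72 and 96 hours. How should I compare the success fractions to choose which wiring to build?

Your results will be paired, since both wirings see the same parameter sets, so the evidence for a difference lies in the sets where one succeeds and the other fails.

The main risk would be rewarding a wiring that maintains stripes but cannot reach them from the state your cells start in. After flipping, for example, the Ci analogue may accumulate as an activator before there is enough Ptc to convert it into a repressor, switching on wg in the wrong cells. Likewise, the products of the light pulses may decay or spread to neighbours before feedback takes hold. Because you start from zero and include both flipping and pulses, those failures should already count against the wiring that suffers them. A pattern that appears only briefly could also mislead, but scoring at 72 and 96 hours gives reasonable protection over the period you care about.

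Rare successes are unlikely to defeat the comparison. Even a success rate of 0.2% gives about 100 sets per wiring, enough to resolve a twofold difference comfortably. I am less sure how closely your sampled ranges match the parts you can make, so the fractions measure tolerance of parameter uncertainty within the model and should not be read as the probability that a CHO build will work. That still makes them a sensible basis for ranking two designs made from the same components.

Run the simulations as planned, counting a set as successful only if the pattern is correct at both times. Report both fractions and their difference with a paired 95% interval. If b sets succeed only for the first wiring and c only for the second, the difference is (b − c)/50,000, with a standard error of approximately √(b + c)/50,000. Build the wiring that is clearly ahead, or the easier one to construct if the interval includes zero.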